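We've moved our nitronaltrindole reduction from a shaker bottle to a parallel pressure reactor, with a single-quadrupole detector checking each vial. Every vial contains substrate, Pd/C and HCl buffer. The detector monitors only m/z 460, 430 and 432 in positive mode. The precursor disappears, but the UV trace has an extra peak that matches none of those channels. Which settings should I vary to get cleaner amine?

Most people would lower the pressure or catalyst loading to curb over-reduction. That leaves the HCl, which can supply chlorine to the product, probably at its phenol ring, even under hydrogen. Your three channels would miss this +34 Da amine. Reinject in positive full-scan mode and examine the extra peak for m/z 464 and 466 at roughly 3:1. This side reaction is sparsely documented, so confirm it there first. If you find the pair, reload the vials with the free base and use acetic acid in place of the HCl buffer.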